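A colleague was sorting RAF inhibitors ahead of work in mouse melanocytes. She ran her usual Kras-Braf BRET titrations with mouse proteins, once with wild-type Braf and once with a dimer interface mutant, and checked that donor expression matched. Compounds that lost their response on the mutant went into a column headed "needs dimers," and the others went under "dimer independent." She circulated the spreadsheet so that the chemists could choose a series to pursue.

The spreadsheet may be sorting compounds by how well they bind the mutant. Changing the interface can lower affinity severalfold for inhibitors that prefer the active kinase, yet leave type II inhibitors unaffected. That alone could fill two columns, and matching donor expression does nothing to exclude it.

Before the chemists choose, every row needs a wild-type and a mutant Ki. She can obtain these by displacing a fluorescent tracer from the purified mouse kinase domains, using Ki = IC50 / (1 + [tracer]/tracer Kd). Each protein needs its own tracer Kd and a concentration well below the IC50. One reference inhibitor cannot validate the mutant for the rest.

Compounds with weaker binding should be retested at correspondingly higher doses, with raw BRET changes shown. She also needs cellular dimerization curves, since compounds in her second column may still pair up the mutant.

Either label can stay where affinity is retained and dimers are abolished. The remaining rows should read "unresolved" for now.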